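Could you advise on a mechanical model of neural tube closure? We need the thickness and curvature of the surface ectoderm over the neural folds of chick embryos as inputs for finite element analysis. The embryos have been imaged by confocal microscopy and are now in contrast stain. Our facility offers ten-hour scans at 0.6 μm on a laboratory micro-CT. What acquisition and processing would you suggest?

Submicron images like these are built from projections collected over hours, usually with the embryo very near the source. It absorbs radiant heat all that time, so a single-cell sheet can shift or buckle while being recorded. Rigid mounting and realignment cannot undo this, and your model would treat the buckling as real curvature.

Plan the mount around a heat shield. Set each embryo in just-melted cocoa butter in a 4 mm plastic straw, then cover its position with a few close turns of reflective Mylar, which X-rays cross easily. Fix the ends out of view and confirm free rotation. Once the mount settles, compare same-angle projections several minutes apart, adding turns or source distance if anything moves. Support for the wrap comes from one laboratory, so assess it on a spare, running the covered scan before the uncovered one.

Extract the tissue by grey level, since the butter's crystallinity should leave no visible pattern. Confirm the ectoderm in sections, and check dimensions against your confocal images, because preparation can shrink even well-shielded tissue.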